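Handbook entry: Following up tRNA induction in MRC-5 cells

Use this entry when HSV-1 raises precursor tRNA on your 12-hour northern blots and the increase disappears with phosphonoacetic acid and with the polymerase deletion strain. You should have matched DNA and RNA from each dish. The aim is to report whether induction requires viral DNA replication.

1. Repeat with an ICP4 mutant included. Polymerase blocks also slash viral RNA, which might explain the loss, whereas this nonreplicating mutant transcribes abundantly.
2. Spike equal total RNA amounts before ribosomal depletion, checking that rRNA is constant. Host shutoff varies, making library size unreliable.
3. Compare viral reads / spike-in reads × 1,000,000 across all dishes, because negatives with little viral RNA are inconclusive.
4. If the mutant induces precursors, confirm with genome qPCR and a second tRNA assay. One verified nonreplicating inducer disproves a strict requirement.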